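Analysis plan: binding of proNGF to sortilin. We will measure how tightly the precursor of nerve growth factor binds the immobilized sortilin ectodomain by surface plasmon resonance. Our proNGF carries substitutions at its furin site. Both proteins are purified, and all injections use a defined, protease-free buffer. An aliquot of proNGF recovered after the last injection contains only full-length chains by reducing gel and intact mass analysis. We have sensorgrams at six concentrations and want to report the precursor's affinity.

We will attribute the binding to the precursor. A furin-site mutant can still yield mature protein when a host cell's proteases cut it elsewhere, so experiments on cells require a check of the medium in each line. Here the protein meets no cells or proteases during measurement, and it remains intact afterward. No further processing controls are needed.

We will subtract the reference channel and buffer blanks, fit the concentration series, and inspect the residuals. If a one-to-one model fits, we will report the dissociation constant as the off-rate divided by the on-rate.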